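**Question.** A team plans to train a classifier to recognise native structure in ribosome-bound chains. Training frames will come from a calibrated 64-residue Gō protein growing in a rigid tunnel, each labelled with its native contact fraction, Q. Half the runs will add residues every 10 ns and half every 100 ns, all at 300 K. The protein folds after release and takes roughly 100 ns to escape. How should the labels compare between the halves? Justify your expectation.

**Model answer.** Two clocks govern this system: one sets how often material enters a channel, and the other how soon it gets out. While exit keeps up, the entry rate may hardly matter. Once entry is much quicker, a queue can develop, and its members meet more often.

Here entry is residue addition and exit is outward diffusion. The 100 ns interval is comparable to the escape time, whereas 10 ns is far below it. Considering folding time alone would predict equal or lower Q in the fast half. In this kind of model, however, expect higher Q, apparently because crowded residues make additional native contacts. The size of the excess cannot be predicted. A classifier trained on both halves could learn an artefact as though it were normal nascent structure.

The team must choose an interval long enough for movement through the tunnel as well as local folding, although the protein folds only afterwards. They should keep the halves separate, add a 1,000 ns reference, and compare mean Q at each length, with errors from 30 to 50 independent runs per rate. If crowding is responsible, the fast runs should also hold more residues in the tunnel at equal length. Training frames should come only from intervals that agree with growth ten times slower.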